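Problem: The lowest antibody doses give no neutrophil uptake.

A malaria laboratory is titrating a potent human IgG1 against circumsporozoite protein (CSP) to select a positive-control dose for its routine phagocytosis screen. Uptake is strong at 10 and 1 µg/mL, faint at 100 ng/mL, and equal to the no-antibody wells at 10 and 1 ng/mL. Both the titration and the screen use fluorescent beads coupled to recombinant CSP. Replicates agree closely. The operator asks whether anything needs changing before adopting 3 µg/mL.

This is an ordinary bead dose response, and 3 µg/mL is a sensible control because it lies between two clearly active concentrations.

A bead curve becomes misleading when it is used to choose doses for live sporozoites. Potent CSP antibodies can promote uptake of those parasites at a few ng/mL, so that transfer calls for a much lower range. Here, the titration and the screen use the same kind of bead, and the measured curve applies directly. Moving the control to low ng/mL would simply put it at background.

Go ahead with 3 µg/mL, and confirm on the first screening plate that it separates clearly from the no-antibody wells. Keep the bead count, volume, washes, incubation times and neutrophil number as they were in the titration. Include an irrelevant IgG1 at the same concentration to track nonspecific uptake, and repeat the curve when a new batch of beads is coupled. Record the inactive doses as falling below the detection limit of this bead assay.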